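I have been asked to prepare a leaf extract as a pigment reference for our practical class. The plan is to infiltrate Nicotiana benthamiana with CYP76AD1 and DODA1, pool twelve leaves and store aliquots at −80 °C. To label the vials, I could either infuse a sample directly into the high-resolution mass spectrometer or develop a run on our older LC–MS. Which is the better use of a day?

Direct infusion would rest the label on mass alone. Species that coincide on the only axis examined look like a single species, and expectation supplies its name. I remember that bacterial plasmids get undercounted this way, when a circle opened by a nuclease runs on top of a linear plasmid of similar length.

My single band would be m/z 551.15, which I would take for betanin. Yet gomphrenin I has the same formula, loses glucose to give the same fragment, and also absorbs near 538 nm. Every class using the vials would inherit my mistake.

As it happens, gomphrenin I is the leading candidate in these leaves when no glucosyltransferase is included. A host enzyme probably puts glucose on betanidin's position 6 instead of 5, though the evidence is slim. So I will use the older instrument, with standards of both pigments. I will start with a 20-minute C18 gradient of 2–22% acetonitrile in 0.1% formic acid and check that they separate. The vials will carry the name of whichever matches in retention time and enlarges the peak without splitting it.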